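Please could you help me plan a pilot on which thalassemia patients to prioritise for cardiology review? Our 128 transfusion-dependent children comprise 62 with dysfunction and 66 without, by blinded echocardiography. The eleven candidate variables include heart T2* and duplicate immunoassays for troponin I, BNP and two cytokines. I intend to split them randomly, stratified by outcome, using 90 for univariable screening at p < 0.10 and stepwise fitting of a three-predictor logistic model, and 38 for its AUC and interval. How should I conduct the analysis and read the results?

Your stratified split will give about 44 children with dysfunction and 46 without for development, leaving about 18 and 20 for testing. That is roughly 15 events per retained predictor, although you are choosing among eleven.

Screening and stepwise selection in 90 children will pick up some chance patterns, so could the reported accuracy be inflated? It would be if you scored the model on those same children. Your AUC comes from 38 who played no part in selection or fitting, so any fitted noise earns no credit there. The design already deals with this.

Make the split once, with a recorded seed. Average the assay duplicates, and decide beforehand on transformations, such as logging T2*, BNP and troponin, and on handling values below detection. Using only the 90, screen at p < 0.10, run the stepwise fit to three predictors, and choose a referral threshold that favours sensitivity, since missed dysfunction costs more than an extra review. Then freeze the coefficients and threshold and apply them once to the 38.

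Report the model equation, the test AUC with a DeLong or bootstrap 95% interval, and sensitivity and specificity with their counts. Expect a wide interval: an AUC of 0.80 would carry limits of roughly 0.65 to 0.94. Read the three predictors as one useful combination, since correlated markers can stand in for each other.

Go ahead as planned, and treat the held-out AUC as a fair estimate of how well this model ranks children like yours. A value around 0.8 or higher, with a lower limit clearly above 0.5, would justify a larger validation study for prioritising review. An interval spanning 0.5 would mean the pilot had not established that the model discriminates.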